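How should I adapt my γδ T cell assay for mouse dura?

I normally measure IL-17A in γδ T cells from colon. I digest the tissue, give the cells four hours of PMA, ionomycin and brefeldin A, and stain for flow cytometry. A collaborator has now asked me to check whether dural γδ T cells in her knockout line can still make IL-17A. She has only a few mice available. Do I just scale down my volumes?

**Best answer:** Swap the order too. Put the undigested dura straight into your stimulation medium for those four hours. Afterwards, digest it for 30 minutes at 37°C with 2.5 mg/mL collagenase D and 125 µg/mL DNase I, then filter and stain. Dural immune cells reportedly survive substantially worse when stimulated after dissociation, and with so few cells, losses make percentages unreliable. This is one lab's unquantified experience, so compare live γδ counts both ways in spare wild-type duras before using her knockouts. Your colon protocol should stay as it is.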